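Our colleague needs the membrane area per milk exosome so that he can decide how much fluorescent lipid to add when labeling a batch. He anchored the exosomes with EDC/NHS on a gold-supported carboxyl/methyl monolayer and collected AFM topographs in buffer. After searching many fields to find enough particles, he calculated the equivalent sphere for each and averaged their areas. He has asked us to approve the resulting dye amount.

Hold the dye calculation until the diameters are verified. That monolayer can halve apparent size, making area about fourfold too small. Equivalent spheres cannot compensate for vesicles that ruptured or escaped capture.

Remeasure on mica, applying 0.01% poly-L-lysine, 0.2% glutaraldehyde and exosomes in amine-free buffer for 30 minutes apiece, with PBS washes after each. This generally gives denser coverage and less flattening. Compute d = (D²H)^(1/3) from tip-corrected diameter D and height H. Because this preference is not widely tested, confirm d by electron microscopy before averaging πd².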